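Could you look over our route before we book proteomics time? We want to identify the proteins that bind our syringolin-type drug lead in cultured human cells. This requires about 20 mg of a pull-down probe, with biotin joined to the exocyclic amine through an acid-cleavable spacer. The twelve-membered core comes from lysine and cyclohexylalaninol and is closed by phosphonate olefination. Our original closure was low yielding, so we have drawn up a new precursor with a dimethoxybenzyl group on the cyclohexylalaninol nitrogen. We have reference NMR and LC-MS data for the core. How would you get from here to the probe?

The nitrogen you plan to substitute will sit on the α-carbon of your aldehyde. A 2,4-dimethoxybenzyl (Dmb) group there can prevent the ring from forming, leaving you nothing to biotinylate. Its bulk probably costs more in access to the carbonyl than it gains in folding. Move it to the lysine ε-nitrogen, where it promotes closure. That change matters more than anything else below.

1. Install Dmb first. Warm Nα-Cbz-lysine overnight at 40 °C in methanol with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN, and collect the solid. Keep to Cbz, as Boc tends to lower the closure yield.
2. Acylate the new secondary amine using 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane.
3. Couple plain cyclohexylalaninol with PyAOP and DIPEA, leaving its hydroxyl free.
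4. Oxidize for 90 minutes with 1.2 equivalents of Dess–Martin periodinane in dichloromethane. Wash with thiosulfate and bicarbonate.
5. Feed the crude aldehyde over two hours into THF containing 2.2 equivalents of Zn(OTf)₂, 1.2 of TMEDA and 4 of triethylamine. Aim for a final concentration near 5 mM, and leave it stirring overnight at room temperature.
6. Verify by mass spectrometry that you have monomer rather than dimer. The E-alkene should show a vinyl coupling of about 15 Hz.
7. Cleave Dmb and Cbz in 9:1 TFA/thioanisole for four hours at 50 °C, then compare the core with your reference data. Avoid aqueous TFA with triisopropylsilane, which leaves traces of a stubborn N-benzyl impurity.
8. Remove residual acid, neutralize the amine salt, and only now couple the biotin spacer, which would not survive step 7. Purify the probe without acidic eluents.

The case against your proposed site rests on little direct evidence, and the mechanism is unproven. Take a small portion through step 6 beside your original precursor, and book the instrument once you have seen the improvement.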